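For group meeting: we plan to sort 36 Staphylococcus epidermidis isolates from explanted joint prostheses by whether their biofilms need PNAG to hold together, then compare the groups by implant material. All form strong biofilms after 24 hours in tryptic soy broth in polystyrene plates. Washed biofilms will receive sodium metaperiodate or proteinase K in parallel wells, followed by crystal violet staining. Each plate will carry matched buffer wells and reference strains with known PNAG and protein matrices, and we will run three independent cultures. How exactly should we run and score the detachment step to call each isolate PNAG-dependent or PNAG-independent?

Your strong biofilms, matched buffers and independent cultures should take care of weak signal, washing losses and ordinary variation. The harder issue is whether periodate detachment actually means dependence on PNAG.

Periodate cleaves between neighbouring carbons bearing hydroxyl groups. In PNAG those are carbons 3 and 4, but the chain runs through the 1,6 linkages and the ring oxygen. The rings can therefore be opened while the backbone stays continuous, so a PNAG-dependent biofilm could remain attached, although labs differ on how often this happens and some see no such resistance. Periodate also attacks other sugars, teichoic acids and some amino acids, making detachment ambiguous too. A responsive reference strain would not guarantee the same behaviour in thicker clinical biofilms, and proteinase K cannot settle it, because a matrix can need both protein and PNAG.

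I think that creates a real risk of misclassification, especially false independent calls, though I cannot say how many. I would replace periodate with dispersin B, which hydrolyses the PNAG backbone.

Treat washed biofilms in triplicate wells with about 40 µg/mL dispersin B in PBS for two hours at 37 °C, with parallel wells receiving 100 µg/mL proteinase K in Tris at pH 7.5. First confirm that the dispersin dose removes your PNAG reference and spares the protein reference. Wash identically, stain with 0.1% crystal violet, dissolve in 30% acetic acid and read near 590 nm, diluting into the linear range. Calculate the percentage lost against each matched buffer after subtracting blanks.

Fix working cutoffs beforehand, such as at least 70% loss for PNAG-dependent and under 30% for PNAG-independent in all three cultures, leaving the rest indeterminate. Make the call from dispersin B alone, for these growth conditions, and record proteinase sensitivity as a separate trait.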